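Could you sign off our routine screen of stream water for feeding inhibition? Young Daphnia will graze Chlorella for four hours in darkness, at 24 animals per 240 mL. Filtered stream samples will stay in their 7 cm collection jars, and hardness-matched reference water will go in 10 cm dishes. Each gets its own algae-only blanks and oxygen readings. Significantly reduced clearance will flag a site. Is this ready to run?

Your test and reference animals will occupy differently shaped spaces. A bioassay that reads behaviour responds to everything that alters that behaviour, including the room available for moving, and it can't tell you which influence was responsible.

The stream water will stand about 6.2 cm deep, or 0.9 times its diameter, while the reference will stand 3.1 cm deep, or 0.3 times. Across that range Daphnia slow down and remove fewer algae, probably because swimming against gravity brings more rests and fewer meetings with food. This is the same direction as the inhibition you are screening for, so a clean stream could be flagged. Normal oxygen readings and blanks would make the false alarm more convincing.

Equal volumes give comparable clearance only if the depth-to-diameter ratio matches too, so make one change before starting. Pour 240 mL of every sample into the 10 cm dishes, blanks included, and mix them all on one schedule. Start with about six grazed dishes and six blanks per water. If samples have to remain in their jars, put the reference water in identical jars at the same fill height.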